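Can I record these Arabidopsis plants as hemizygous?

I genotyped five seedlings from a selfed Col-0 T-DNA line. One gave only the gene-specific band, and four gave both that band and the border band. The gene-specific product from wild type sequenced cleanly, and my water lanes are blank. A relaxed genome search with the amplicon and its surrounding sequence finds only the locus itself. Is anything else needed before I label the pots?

Go ahead and label those four as hemizygous. Two bands can mislead when a locus has a homeolog or close paralog, which the flanking primers may amplify once an insertion blocks both copies of their real target. Your search found no related sequence, so the band represents an intact allele, and sequencing it from each plant is unnecessary. Finding no homozygote among four carriers is also unremarkable, since the probability is (2/3)^4, or about 20%. If you want one, sow more seed and look for plants with only the border band.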